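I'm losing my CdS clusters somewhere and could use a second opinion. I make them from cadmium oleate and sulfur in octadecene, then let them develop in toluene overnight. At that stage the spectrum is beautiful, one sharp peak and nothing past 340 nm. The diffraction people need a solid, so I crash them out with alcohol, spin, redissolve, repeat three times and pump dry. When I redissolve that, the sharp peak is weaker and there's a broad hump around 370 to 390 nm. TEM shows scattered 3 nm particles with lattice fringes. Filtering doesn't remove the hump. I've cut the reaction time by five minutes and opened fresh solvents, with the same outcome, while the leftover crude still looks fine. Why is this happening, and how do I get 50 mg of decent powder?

Oleate-capped CdS clusters can turn into ordinary dots during purification, giving your hump and 3 nm particles. Alcohols probably contribute by stripping cadmium oleate, while your healthy crude clears the synthesis.

For powder, I'd remake them from cadmium phenylacetate, adjusting for its solubility and reactivity, as those clusters tend to survive washing. This may not hold in every lab, so take spectra of a small portion after each wash and after drying.

Oleate may still work if it passes that check:

- If the hump grows during washing, switch to dry ethyl or methyl acetate, adding a little acetonitrile if nothing precipitates. Add just enough to cloud the solution, spin for five minutes, and redissolve promptly in toluene.
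- If it appears only at the last wash, stop at two, or add a little cadmium oleate to the redissolving toluene, though excess will show in diffraction.
- If it appears on drying, use a nitrogen stream and brief vacuum without heat.

For 50 mg, prove the workup on a tenth of a batch, weigh the product, and pool enough identical batches for about 100 mg to cover losses. Keep it under nitrogen at a controlled temperature and measure promptly. Even in powder, cool storage can convert the 322 nm isomer to the 311 nm one, and warming reverses it, so check a redissolved speck before and after diffraction.

If every precipitation does damage, use size exclusion on polystyrene beads in toluene. Expect a waxy solid with oleate, and don't keep washing to make it powdery. Ask whether a wax or concentrated solution in a capillary would do, as it often will for total scattering.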